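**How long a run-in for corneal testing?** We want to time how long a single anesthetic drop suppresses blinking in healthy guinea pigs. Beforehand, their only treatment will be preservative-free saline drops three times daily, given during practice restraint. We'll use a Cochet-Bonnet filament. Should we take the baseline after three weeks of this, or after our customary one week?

**Best answer:** Repeated drops followed by an early baseline can be trouble, because a tissue under sustained injury may swing from one state to its opposite. Guinea pigs given 0.2% benzalkonium chloride plus scopolamine go from near-numbness around day 10, probably through acute damage, to hypersensitivity by day 21. That is why those studies take their baseline at three weeks and keep inducing during treatment.

That sequence needs an injurious exposure, and plain saline supplies none. Your animals have no numb phase to wait out. Keep the one-week run-in, record the baseline, apply the anesthetic, and retest at fixed intervals until blinking returns to baseline.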